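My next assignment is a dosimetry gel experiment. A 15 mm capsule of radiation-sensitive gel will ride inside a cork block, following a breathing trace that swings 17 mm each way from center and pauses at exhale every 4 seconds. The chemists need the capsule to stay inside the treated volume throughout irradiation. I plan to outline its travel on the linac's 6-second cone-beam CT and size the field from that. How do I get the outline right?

I cannot trust that image alone. With small solid targets in lung phantoms, such motion can leave a fast-scan envelope hardly bigger than the target. My capsule could behave similarly and spend part of each cycle outside the field.

I will scan for about 60 seconds and check the outline against the programmed path, since recovery is not assured for this capsule. Its length along the motion should be 15 + 2 × 17 = 49 mm. If it falls short, I will use 4DCT. I will not narrow the field to match the quick scan.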